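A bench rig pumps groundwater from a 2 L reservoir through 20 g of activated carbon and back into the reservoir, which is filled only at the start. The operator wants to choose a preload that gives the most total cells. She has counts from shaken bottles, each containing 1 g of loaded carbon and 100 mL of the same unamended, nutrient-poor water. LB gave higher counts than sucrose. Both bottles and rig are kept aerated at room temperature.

Cell counts reflect growth until something essential runs out. Sucrose contains no nitrogen or phosphorus, so its yield is capped by what the water provides.

Let c be the concentration of either element, V the total volume of fresh water, and m the dry carbon mass. The supply per gram is S = cV/m.

In a once-through column, V equals flow × time and keeps increasing. S can then greatly exceed the bottle value, allowing adsorbed sucrose to overtake LB. That is when bottle rankings mislead.

Here the water returns to a reservoir filled once, so V stays at 2 L however fast the pump runs. For the rig, S = c × 2 L ÷ 20 g = c × 0.1 L/g. For a bottle, S = c × 0.1 L ÷ 1 g, which is identical.

The bottles therefore reproduce the rig's mineral supply, and she should follow them and use LB. She can load it as before, rinse briefly and start the pump, confirming the gain against unloaded carbon with identical extraction and counting.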